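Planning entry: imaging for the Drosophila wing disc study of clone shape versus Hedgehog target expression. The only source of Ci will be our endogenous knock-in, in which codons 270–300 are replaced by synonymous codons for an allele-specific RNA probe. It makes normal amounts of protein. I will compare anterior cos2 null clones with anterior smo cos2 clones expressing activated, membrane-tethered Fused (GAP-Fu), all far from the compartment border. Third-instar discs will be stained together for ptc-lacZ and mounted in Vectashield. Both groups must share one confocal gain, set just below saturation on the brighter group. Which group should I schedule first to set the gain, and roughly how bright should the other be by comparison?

The recoded stretch changes the ci message but leaves every amino acid intact. It could matter through altered splicing or translation, but normal protein amounts argue against that, so this Ci should bind Suppressor of fused and respond to Fused like wild type.

In a cos2 null clone, newly made Ci escapes efficient processing, so full-length protein accumulates and repressor is lost. Much of that protein is still restrained by Suppressor of fused, however. Far from the border there is little Hedgehog, and endogenous Fused also depends on Cos2 for its stability and normal activation. These clones should therefore show clear but intermediate ptc-lacZ.

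In the smo cos2 clones, Ci escapes processing in the same way and then encounters active kinase. Losing Smo should cost little, because GAP-Fu acts downstream of it. The more serious question is whether GAP-Fu needs Cos2 to reach Ci. Membrane tethering bypasses the normal activation step, and Fused can phosphorylate Ci and relieve its inhibition, so I expect substantial activation even if losing the scaffold reduces efficiency. Activated Ci turns over faster, which could weaken Ci staining, but you are measuring its transcriptional output, accumulated as stable beta-galactosidase. That should approach the level of the endogenous border stripe, with cos2 alone reaching about half of it.

From there, the reporter passes through the same fixation, antibodies, washes and Vectashield in both groups, so handling should not reverse the order. Clone shape affects how many nuclei lie in a section more than how bright each one is.

Schedule the smo cos2 GAP-Fu group first and set the gain just below saturation on its brightest clones. Expect the cos2 null clones to be roughly half as bright. I am fairly confident of the order, but the ratio is an estimate and could plausibly lie between one third and two thirds.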